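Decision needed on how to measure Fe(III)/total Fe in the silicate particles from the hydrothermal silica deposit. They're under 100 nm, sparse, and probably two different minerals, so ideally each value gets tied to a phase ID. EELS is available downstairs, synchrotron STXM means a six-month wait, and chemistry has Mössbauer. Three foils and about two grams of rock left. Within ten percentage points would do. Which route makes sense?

Go with EELS, which can reach ten percentage points on individual particles. Mössbauer would average both minerals with every other iron phase.

Take a low-dose nanobeam pattern for phase ID, then the Fe L2,3 spectrum, and EDS last. Aim for 1 eV resolution or better, about 0.1 eV per channel and thickness below one inelastic mean free path. Fit against ferrous and ferric silicate standards recorded identically, for about ten particles per mineral.

The main risk is the beam changing the oxidation state. Establish a safe dose on your poorest foil by spreading the beam over a particle, recording a rapid series and summing only frames before the edge changes.

If quartz swamps a pattern, try amorphising it with a moderate beam at 200 to 300 kV, checking that a spare particle survives. Do this after EELS, since valence can change even when diffraction persists.

Keep one foil unexposed under inert gas, and apply for STXM if damage sets in before you get usable signal.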